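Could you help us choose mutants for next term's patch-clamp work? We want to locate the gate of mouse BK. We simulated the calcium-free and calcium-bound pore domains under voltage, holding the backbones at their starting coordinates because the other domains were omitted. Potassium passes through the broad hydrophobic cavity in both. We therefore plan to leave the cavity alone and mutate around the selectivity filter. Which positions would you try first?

Hold off on ordering primers, because those runs cannot exclude the cavity. Shutting it may depend on a slight inward movement of the helices that turns hydrophobic side chains toward the axis and drives water out. Your restraints forbid that movement.

Take both filled systems and delete all protein position restraints. Allow 200 ns or more without a field, continuing until water counts, cross-pore Cα distances, lining orientations and hinge hydrogen bonds stop drifting. Next, collect five to ten free replicas per state, each roughly 1 µs, at 300 mV in 1 M KCl. Current is net crossings times the elementary charge, divided by time. Trust a contraction only if it is modest, recurs, preserves the tetramer and spares the calcium-bound control.

If the calcium-free pore now has much less water and current than the control, prioritize the residues that turned inward. Polar substitutions there should favour wetting and opening, which your recordings can test. If it still conducts, the filter remains a candidate, though these simulations may not settle that.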